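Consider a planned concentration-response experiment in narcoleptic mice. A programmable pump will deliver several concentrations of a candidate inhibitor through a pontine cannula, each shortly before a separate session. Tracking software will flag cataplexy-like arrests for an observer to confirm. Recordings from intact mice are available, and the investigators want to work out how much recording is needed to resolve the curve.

Let r be the intact arrest rate, k the fraction remaining after implantation and vehicle, and f the drug's multiplier at one concentration. Over T hours per condition, expected counts are rkT with vehicle and rkfT with drug.

Dividing the drug rate by the intact rate gives kf. Only division by the vehicle rate isolates f.

For ideal Poisson counts, the variance of the estimated log ratio is approximately (1 + 1/f)/(rkT). The recording needed for a given precision therefore scales as 1/k, and extra variability raises it further.

Pontine cannulation plus vehicle can push k close to zero, for reasons still unknown. Sparse counts in male double orexin receptor knockouts suggest it can reach roughly 0.05, which would demand twenty times the recording. Other preparations may lose much less, and software cannot count arrests that never occur.

Thus rk must be measured. Record four to six mice before surgery, after recovery and after pumped vehicle, ideally twice each. Size a within-mouse series from the vehicle rate, or, if it stays near zero, obtain the inhibition curve by another route.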